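Measuring the shape of spread platelets is supposed to reveal whether their contractile machinery works. However, a dose of myosin inhibitor that sharply cuts their pull leaves their shape almost untouched, probably because a little myosin is enough to organise the cell.

Similarly, a honeybee's extension of its proboscis is used to show which odours in a mixture it has learnt. At training concentrations, well and poorly learnt odours can trigger it equally often, probably because a strong smell needs only a faint memory. Both readouts seem to reach their maximum long before the underlying capacity does.

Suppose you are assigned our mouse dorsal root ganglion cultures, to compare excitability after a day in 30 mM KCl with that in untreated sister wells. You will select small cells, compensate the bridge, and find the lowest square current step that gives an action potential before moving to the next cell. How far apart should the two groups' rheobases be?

This plan also scores a response that an impaired cell can produce. Sodium current is the underlying capacity, like force or memory, and the first spike is the visible sign. A step's sharp edge, like the strong odour, probably lets a little go a long way, by beating channel inactivation. Expect similar step rheobases even though treated cells are less excitable.

Do not avoid ramps on the grounds that they inactivate sodium channels. Ramp rheobase rises after this treatment, probably for that very reason. Within an hour of washout:

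1. Hold each cell at −60 mV and apply 1 s ramps, adding 10 pA to the peak until it fires reliably or reaches 1 nA.
2. In the same cell, find rheobase with 1 s steps.
3. Count spikes at each multiple up to four times step rheobase, since differences may emerge only at the top.
4. Keep ramp failures that still spike to steps, censored at 1 nA, and compare responding fractions with Fisher's exact test.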